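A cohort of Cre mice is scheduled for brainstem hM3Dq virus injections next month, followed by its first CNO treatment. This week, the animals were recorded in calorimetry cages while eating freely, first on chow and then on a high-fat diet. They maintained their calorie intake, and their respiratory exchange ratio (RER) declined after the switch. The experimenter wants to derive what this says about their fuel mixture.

RER reflects the chemistry of oxidation. Carbohydrate releases about one volume of carbon dioxide per volume of oxygen consumed, whereas fat releases about 0.7. Neglecting protein and net fat synthesis, let f be the fraction of oxygen spent on fat. Then:

RER = VCO2/VO2 = (1 − f) + 0.7f.

Rearranging gives f = (1 − RER)/0.3.

Fat requires about 2 ml of oxygen per milligram. With gases in ml/h, its oxidation rate is therefore f × VO2/2, or approximately 1.67 × (VO2 − VCO2) mg/h.

When CNO drives hM3Dq neurons strongly, a rise in f can reflect a torpor-like state, and the dose must be lowered before claiming specific control of fuel choice. These recordings precede both the virus and the drug, so that cause is absent.

Proceed with the normal analysis. Calculate f and fat oxidation for each animal over matching full days on each diet, and compare the paired values. The lower RER has its usual meaning, which is that mice eating more fat draw a larger share of their energy from it.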